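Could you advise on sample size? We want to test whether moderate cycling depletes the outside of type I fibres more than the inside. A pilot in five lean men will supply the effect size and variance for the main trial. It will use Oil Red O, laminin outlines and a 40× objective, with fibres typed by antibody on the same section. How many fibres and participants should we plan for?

Mixing up fibre types would be the usual worry, but typing on the same section covers it. My concern is that your calculation inherits a contrast from one measuring method. If that method itself produces a difference between the places compared, a pilot treats the artefact as the effect, and a larger trial confirms it with greater confidence.

Here the contrast is outer loss minus inner loss. Your dye can miss the inner loss, probably in part because background obscures droplets. The pilot could thus exaggerate the contrast, giving you too few participants for any real difference and a convincing false one.

Oil Red O can show depletion at the periphery alone when BODIPY 493/503 shows it throughout, so settle the stain before the numbers. Run the pilot with BODIPY, imaging within about a day. Begin with at least 13 fibres per type per biopsy, and refine that by repeatedly subsampling a larger set. Measure the same fibres in serial sections to obtain your coefficient of variation, for which about 6% is a benchmark. Then choose participant numbers to detect the smallest region-by-time interaction that would matter.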